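Why would a cell that has lost part of its export machinery seem healthy? With little cargo to send, cells depleted of SEC23A deliver it almost on time, probably because the related SEC23B suffices. Heavy producers reveal the delay. Examine only lightly worked cells, and you will underrate any component that matters chiefly when they are busy.

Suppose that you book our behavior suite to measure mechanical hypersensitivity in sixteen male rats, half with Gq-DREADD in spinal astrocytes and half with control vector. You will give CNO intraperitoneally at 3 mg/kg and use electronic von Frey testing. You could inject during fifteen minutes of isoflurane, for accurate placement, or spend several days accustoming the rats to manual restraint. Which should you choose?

One option leaves the system idle just as it is perturbed, and an idle system may never show what the perturbation does in normal use. The anesthetized cord resembles the cell with little cargo, while a walking rat's cord has a stream of signals to handle. With the first option, expect thresholds near baseline and a false impression that your construct has failed.

Cargo levels can be sorted out during analysis, but this loss cannot. Sensory input from touch and movement in the first minutes seems to steer astrocyte activation toward strengthening nociceptive synapses, and in its absence they weaken. Full recovery from anesthesia before testing is no protection.

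We recommend habituation and awake injection. Put each rat down immediately to move freely, handle all alike, and film at least fifteen minutes. Test at roughly 1.5, 4.5, 24 and 48 hours, comparing changes from baseline between the two vector groups.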